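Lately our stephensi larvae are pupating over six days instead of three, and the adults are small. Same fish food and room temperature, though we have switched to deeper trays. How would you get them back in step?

Go back to shallow water, about 1.5 to 2 cm, and match your old number of larvae per unit of surface area. Anopheles larvae feed at the surface, so extra depth gives them no more feeding room. Small adults and drawn-out pupation usually mean that they are competing for food.

1. Crowding is the first suspect if the new trays are narrower or you stock by volume. Thin to roughly one larva per 2 to 3 square centimetres by the second instar, or 200 to 300 in a 20 by 30 cm tray. Count one tray properly and photograph it as a reference.
2. Food may be sinking out of easy reach. Grind it finely and dust it over the surface twice daily, increasing the ration as the larvae grow. A surface cleared within an hour or two suggests underfeeding, while leftovers on the bottom suggest that it is being wasted.
3. The water may be fouling. If it is cloudy, smelly or filmed over, replace it and give smaller, more frequent feeds.
4. The water may be cooler, since larger volumes warm slowly after filling. Aim for 27 to 28 degrees in the tray and use prewarmed water. This would only be contributing, as cool conditions alone tend to give larger adults.

To check, split one hatch between an old tray, a new tray filled shallow and a new tray filled as now, with equal numbers and food. If both shallow trays recover, depth was responsible. If only the old one does, look at surface area, and rinse and soak the new trays in case of residue. Return to the old trays if the difference persists.

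The current batch is unlikely to catch up, so collect pupae daily and use those adults for colony maintenance. Start the next with larvae hatched within 12 to 24 hours of each other, and pupation should tighten within that generation.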